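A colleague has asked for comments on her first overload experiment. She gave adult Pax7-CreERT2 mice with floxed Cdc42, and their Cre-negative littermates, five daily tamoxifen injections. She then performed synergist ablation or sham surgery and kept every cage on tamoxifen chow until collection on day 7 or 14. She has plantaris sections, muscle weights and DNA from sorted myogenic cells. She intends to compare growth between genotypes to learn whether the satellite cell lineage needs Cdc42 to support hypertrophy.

Keep the dosing schedule and run the comparison as planned. Tamoxifen during overload causes trouble when HSA-CreERT2 is used to make a claim about existing fibers. That promoter comes on in differentiating satellite cell progeny, which may then lose the gene, probably before fusing. Such experiments call for finishing the drug about two weeks before surgery and measuring whatever expression fusion brings back.

Her driver, however, is Pax7-CreERT2, and her question concerns the satellite cell lineage. Deletion in those cells and their descendants is the purpose of the experiment. The chow helps catch cells that escaped the injections and might otherwise expand under load.

She can proceed in the ordinary way.

1. She should measure recombination in the sorted cells. Whole-muscle DNA would dilute the signal with nuclei that were never targeted.
2. She should confirm from her records that both genotypes had comparable drug exposure and body weights, since tamoxifen chow can reduce feeding.
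3. She should measure fiber cross-sectional area blind to genotype and test whether the difference between sham and overload depends on genotype, treating each mouse as one observation. Muscle weight is secondary because swelling can raise it.
4. She should count myonuclei per fiber to see whether nuclear addition fell.
5. She should stain the day 7 sections for embryonic myosin to identify new fibers, as little remains a week later.
6. She should report any deficit as a requirement within the satellite cell lineage, including the nuclei it donates to fibers.

No washout cohort is needed for that conclusion. If she later turns to HSA-CreERT2, she should know that laboratories differ on whether it reaches progenitors, and should test sorted differentiating cells herself between days 3 and 7.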